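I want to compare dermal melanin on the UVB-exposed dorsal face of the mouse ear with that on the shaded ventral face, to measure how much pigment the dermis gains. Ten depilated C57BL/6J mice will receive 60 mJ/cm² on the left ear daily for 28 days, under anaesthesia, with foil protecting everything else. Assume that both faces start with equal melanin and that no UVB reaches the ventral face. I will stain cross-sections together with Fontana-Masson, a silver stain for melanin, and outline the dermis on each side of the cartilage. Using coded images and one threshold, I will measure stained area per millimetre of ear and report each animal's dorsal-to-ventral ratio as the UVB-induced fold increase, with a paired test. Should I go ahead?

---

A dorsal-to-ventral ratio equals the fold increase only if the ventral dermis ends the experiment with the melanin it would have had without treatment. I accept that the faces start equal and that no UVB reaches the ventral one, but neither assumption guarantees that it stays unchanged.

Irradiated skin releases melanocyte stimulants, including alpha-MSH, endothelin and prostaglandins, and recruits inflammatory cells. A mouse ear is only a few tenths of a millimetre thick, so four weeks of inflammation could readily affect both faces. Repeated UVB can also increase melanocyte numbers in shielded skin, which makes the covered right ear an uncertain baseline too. But am I entitled to assume that an affected face is a darker face? A ratio grows just as readily when its denominator falls, and nothing measured within one ear separates dorsal gain from ventral loss.

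Reasoning takes me only as far as distrusting that denominator. It took an experiment to find that repeated one-sided UVB tends to leave the shaded dermis paler than in untreated animals, with the combined amount roughly unchanged. That pattern has a narrow evidence base and no established mechanism. Where it holds, the dorsal-minus-ventral difference is about twice the real dorsal gain, and the ratio exaggerates too.

Go ahead only with a sham-irradiated group, handled identically and stained in the same batch. Express the dorsal value, the ventral value and their total relative to those mice, each with a confidence interval. A darker dorsal face with a steady total would mean an altered distribution of pigment. I am confident that this measures what you want, and fairly confident that the original ratio would overstate it.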